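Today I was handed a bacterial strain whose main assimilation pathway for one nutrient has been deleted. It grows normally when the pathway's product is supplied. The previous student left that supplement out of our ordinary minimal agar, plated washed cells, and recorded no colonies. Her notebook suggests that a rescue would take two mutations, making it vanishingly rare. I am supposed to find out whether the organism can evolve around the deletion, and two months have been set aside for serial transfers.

Before I commit those months, what would a rescued cell actually be living on? Probably it would use a borrowed enzyme, perhaps running backwards, and need several times more substrate than the native pathway did. Our recipe was never designed for that. Her plates may have held the right mutants and starved them.

I also distrust the multiplied frequencies. With abundant substrate, one mutation might suffice, and the second might merely improve growth. The parent might even divide a little and mutate on the plate, although that is conjecture.

So concentration comes first. I'll find the wild type's upper limit and pour plates at one, two, five and ten times the standard substrate, adjusting the top level to that limit. Each gets about 10⁷ washed cells and at least eight days. I'll keep both early and late colonies, sequence them, and reconstruct their mutations separately and combined.

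Extra substrate won't fix a missing enzyme or a bottleneck elsewhere. If the whole series stays blank, I'll write down the range covered, and only then start the transfers.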